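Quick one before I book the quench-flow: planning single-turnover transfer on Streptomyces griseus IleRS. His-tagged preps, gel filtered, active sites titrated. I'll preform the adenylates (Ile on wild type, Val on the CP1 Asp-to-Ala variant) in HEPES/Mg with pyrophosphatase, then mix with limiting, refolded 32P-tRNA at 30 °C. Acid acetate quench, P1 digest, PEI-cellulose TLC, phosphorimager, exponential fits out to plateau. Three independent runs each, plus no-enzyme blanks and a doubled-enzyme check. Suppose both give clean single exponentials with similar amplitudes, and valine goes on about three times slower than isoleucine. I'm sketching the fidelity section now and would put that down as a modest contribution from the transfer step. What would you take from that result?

We should first ask what each exponential measures. With adenylate preformed and tRNA limiting, it covers tRNA binding, positioning of the acceptor end and transfer. If doubling the enzyme leaves the rate unchanged, binding is unlikely to be limiting. Product release does not matter, because the quench recovers bound product too.

Could editing distort the valine curve? Val-AMP might hydrolyse before transfer, but similar amplitudes and an unchanged rate with doubled enzyme would argue against serious depletion. The CP1 substitution should suppress hydrolysis of Val-tRNA, and a stable plateau would support that. Using the variant for valine therefore makes sense.

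Now we write the two rates side by side: isoleucine on wild type, and valine on the variant. Both the amino acid and the protein have changed. Assigning the ratio to the amino acid assumes that the substitution leaves transfer untouched. The editing site is far from the synthetic site, which makes that plausible, but CP1 helps position the tRNA, whose acceptor end moves between the two sites. A substitution there could change how often that end is ready to react. Threefold is only about 0.7 kcal/mol at this temperature, well within reach of such an effect, and a neutral substitution in another species' IleRS would not settle it for this one. Active-site titration counts working enzymes without showing that they transfer equally fast, so a uniformly slower variant could pass all your checks.

I would add one condition to the booking, isoleucine transfer by the same CP1 variant with the same tRNA batch, and hold the fidelity sentence until then. If it matches wild type, we can reasonably claim about threefold discrimination at the observed transfer step. If it matches valine, the slowdown probably belongs to the mutation. For anything between, we report the ratio within the variant. I am sure the present comparison risks misattribution, but cannot tell which outcome you will get.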